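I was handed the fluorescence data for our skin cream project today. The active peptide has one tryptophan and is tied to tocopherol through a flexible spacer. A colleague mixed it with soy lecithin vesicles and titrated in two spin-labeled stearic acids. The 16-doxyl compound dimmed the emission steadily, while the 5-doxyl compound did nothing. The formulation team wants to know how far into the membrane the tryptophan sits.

First I need to test whether water reaches that tryptophan. These titrations give no depth, since a buried residue usually responds to both probes, and 16-doxyl can probably snorkel up to a surface one.

I'll titrate acrylamide (Q) with and without vesicles, fit the intensities to I₀/I = 1 + Ksv[Q], and compare spectra. Burial should sharply lower Ksv and shift emission blue. Free peptide looks exposed too, so I'll confirm binding with di-8-ANEPPS. If it binds, keeps most of its Ksv and emits near 350 nm, I'll report a surface tryptophan.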